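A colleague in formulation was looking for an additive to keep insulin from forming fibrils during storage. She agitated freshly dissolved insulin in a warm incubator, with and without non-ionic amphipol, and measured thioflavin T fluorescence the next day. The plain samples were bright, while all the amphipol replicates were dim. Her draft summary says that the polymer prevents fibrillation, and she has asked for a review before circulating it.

The summary could credit the polymer with protecting insulin that is actually full of fibrils. Fluorescence depends on dye access as well as fibril mass, and every replicate shares any loss of access. Aβ42 monomer can fibrillate abundantly in this polymer with little signal, possibly because the fibrils become coated. Aβ42 oligomers transferred into it from detergent are similarly dim but remain free of fibrils. That evidence is narrow and qualitative, so insulin needs its own check.

First, consider the order of mixing. The polymer met freshly dissolved protein, so even a slight rise could conceal extensive growth. If she ever wants to trap a detergent-formed oligomer, she should form it first, add polymer, and then remove the detergent with adsorbent beads.

Second, and most importantly, examine both formulations by negative-stain electron microscopy at the same time point, once the control has fibrillated. Start by diluting to about 15 μM, adsorbing for one minute on glow-discharged carbon grids, and staining with 0.75% uranyl formate. Compare several fields and look for particles along any fibrils.

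Third, image polymer alone, because its roughly 5 nm spheres can pass for oligomers.

Fourth, read the images alongside the fluorescence. Abundant fibrils in a dim sample mean the dye is under-reporting. Their absence supports protection, although the soluble insulin still needs identifying by size exclusion chromatography and either NMR or limited proteolysis.

Fifth, if she needs a number, pellet the aggregates and calculate the sedimented fraction as 1 − (supernatant concentration / total concentration), measuring protein without the dye. Adding polymer to finished fibrils is another reasonable check. A drop in signal suggests interference, but a steady signal cannot exclude coating during growth.

The polymer may truly protect insulin. Until an independent method agrees, the summary should say only that it reduced thioflavin T fluorescence.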